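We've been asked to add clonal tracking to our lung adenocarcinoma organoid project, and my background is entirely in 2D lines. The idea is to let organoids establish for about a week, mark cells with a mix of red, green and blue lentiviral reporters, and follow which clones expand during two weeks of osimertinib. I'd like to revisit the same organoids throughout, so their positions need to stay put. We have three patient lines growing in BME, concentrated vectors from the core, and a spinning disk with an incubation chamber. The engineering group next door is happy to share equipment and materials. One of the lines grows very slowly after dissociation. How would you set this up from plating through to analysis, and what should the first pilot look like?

I'd embed in alginate microgels mixed with Matrigel and transduce in place. Lentivirus barely penetrates solid BME or Matrigel, but this mix lets it through while holding positions. Lung lines, BME as a substitute and three-color labeling all need piloting.

Ask the engineers for 0.5 wt% alginate microgels, gelled with 0.1 wt% calcium carbonate and 1:500 acetic acid, stirred overnight, blended, strained through 100 µm, neutralized in medium and pelleted. Mix 1:1 with cold Matrigel, since extra alginate can distort growth. Seed small fragments, especially for the slow line, near the surface of a thin layer on glass, within your objective's working distance. Set at 37°C and give 10 µM Y-27632 for three days.

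On day seven, add equal titers of the three vectors overnight, aiming for 50 to 70% positivity per color among accessible cells to get mixed hues. Expect mainly outer cells to label. After four days, image a baseline and start osimertinib, around 100 nM for sensitive EGFR mutants, alongside DMSO. Take stacks every two days and change half the medium gently each time.

The fallback is roughly 400 µm hydrogel microwells with 2 to 5% BME. Avoid PDMS, which absorbs drugs like osimertinib. If labeling before plating is acceptable, transducing fragments in suspension and embedding an expanded pool is simplest, and suits comparing whole organoids.

For analysis, register images to plate landmarks, segment in 3D, and call clones by color ratios plus contiguity, since unrelated cells can share hues. Compare each clone's volume with its baseline and with DMSO growth, treating independent cultures as replicates.

For the pilot, use one robust line in triplicate wells of microgel mix, microwells and ordinary domes, at MOIs of about 2 and 10, estimating cell number from a spare well. Include untransduced, suspension-transduced and single-color controls, and check that the slow line grows in each format. Score positive organoids and labeled cells within each by depth, plus viability and hue stability through two weeks of mock feeds, with a small osimertinib dose range alongside. Proceed with a format that labels well and where about 90% of organoids remain identifiable. Check first that blue is distinguishable from autofluorescence, because dying cells glow and 405 nm exposure is hard on organoids.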